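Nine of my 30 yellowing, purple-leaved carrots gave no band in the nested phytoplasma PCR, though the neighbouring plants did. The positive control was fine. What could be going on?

My best bet is false negatives, since your positive control does not test the individual extracts.

1. Inhibitors or poor DNA may be blocking the PCR. Rerun at 1:10 and 1:50 alongside a plant control such as COX. If that also fails, re-extract with CTAB.
2. Phytoplasma may be scarce or patchy. Resample petioles and taproot phloem, and use qPCR if available.
3. Those nine may have something else. 'Candidatus Liberibacter solanacearum', Spiroplasma citri and carrot motley dwarf viruses cause similar colours, as do root damage and nutrient stress.

Start with the dilutions and plant control, and inspect the roots for carrot fly damage. If good DNA from fresh tissue stays negative, test for Liberibacter next, then the viruses by RT-PCR.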